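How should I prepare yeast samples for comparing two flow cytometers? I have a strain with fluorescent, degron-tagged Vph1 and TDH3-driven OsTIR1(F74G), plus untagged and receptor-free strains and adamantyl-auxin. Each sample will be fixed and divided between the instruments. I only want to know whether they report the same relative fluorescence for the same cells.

That very strong promoter catches the eye, because driving a step harder can reduce its yield. Overnight lysis of blood spots, for instance, can inexplicably lose malaria parasite DNA that an hour's lysis recovers. Similarly, TDH3-driven receptor can leave more target than ADH1-driven receptor, and degrade more before treatment.

This may well happen in your cells, but it misleads only when the conclusion depends on how much protein is removed. Whatever remains, both of your instruments will see the same amount, and your other two strains supply the bright and dark ends of the scale.

Use the strain you have. Add 0.5 µM adamantyl-auxin, fix samples at 0, 15, 30 and 60 minutes, and split them. On each cytometer, subtract untagged background and divide by the corrected receptor-free signal, then plot one instrument against the other.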